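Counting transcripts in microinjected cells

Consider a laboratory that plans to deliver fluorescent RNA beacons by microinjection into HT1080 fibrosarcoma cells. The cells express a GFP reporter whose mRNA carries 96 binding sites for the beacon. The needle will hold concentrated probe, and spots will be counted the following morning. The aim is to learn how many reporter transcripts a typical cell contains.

A label can change what it counts. When electroporated into these cells at 1.6–4.8 µM, ratiometric beacons raise reporter mRNA and protein at 24 hours. If injection does likewise, morning counts will overstate normal expression, and electroporation doses cannot tell you what belongs in a needle.

Find the lowest dose at which matching to fluorescence in situ hybridization (FISH) spots plateaus. Matching tests only detection, so separately compare mRNA in beacon-injected and buffer-injected cells, at your readout time and 24 hours. Use a dose that passes both tests, or else count by FISH without beacons.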